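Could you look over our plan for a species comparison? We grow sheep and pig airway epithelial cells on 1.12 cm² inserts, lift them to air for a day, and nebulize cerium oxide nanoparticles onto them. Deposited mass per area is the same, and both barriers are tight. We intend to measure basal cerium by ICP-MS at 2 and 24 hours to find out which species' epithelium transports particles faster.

First find out how much liquid lies on each culture. After a day in air, depths can differ severalfold. A deeper layer dilutes your particles and lengthens their journey, so basal cerium alone could make an epithelium look slow.

Reserve about ten extra inserts per species. At exposure time, collect their surface liquid with a micropipette, without rinsing. Depth in µm is 10 × volume (µL) / 1.12. Below about 10 µm, use confocal imaging or report an upper bound. Add the depth your nebulizer deposits, then estimate concentration in µg/mL as 10 × dose (ng/cm²) / total depth.

Choose a dose in the range where the fraction crossing is dose-independent in both species. After exposure, wash the undersides and change plates. At both times, assay basal medium, two pooled apical rinses, and cells separately.

If the wetter culture holds cerium in the rinses longer and then catches up, suspect the liquid. This explanation is plausible but unproven, so equalize depths, recheck the barriers, and see whether the lag survives before calling it a species difference.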